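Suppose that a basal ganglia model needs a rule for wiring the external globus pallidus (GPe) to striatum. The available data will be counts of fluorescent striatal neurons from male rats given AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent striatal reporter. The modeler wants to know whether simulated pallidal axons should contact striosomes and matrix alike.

A compartment's cell count equals its labeling density times its area. Matrix occupies most of striatum, so it wins on totals even under uniform labeling. Remove area by calculating

R = (matrix cells / matrix area) / (striosome cells / striosome area).

Neurons projecting to GPe are equally dense in both compartments, so unselective retrograde labeling predicts R near 1. GPe boutons are about five times denser in matrix, so forward spread predicts R well above 1. The size of the striatal output tempts one to expect the first, yet AAV1 labeling is almost confined to matrix.

Retrograde uptake that prefers matrix would also raise R. The ratio therefore identifies a pattern without establishing a route, and it does not measure synaptic strength.

As laboratories obtain differing results, calculate R for your own viral labeling, then for anterogradely labeled boutons and FluoroGold from matching coordinates in separate rats. Exclude reporter leak and regional bias too. If the virus sides with FluoroGold, use other data. If it sides with boutons, wire GPe mainly to putative recipients in matrix, and take synaptic weights from optogenetic recordings.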